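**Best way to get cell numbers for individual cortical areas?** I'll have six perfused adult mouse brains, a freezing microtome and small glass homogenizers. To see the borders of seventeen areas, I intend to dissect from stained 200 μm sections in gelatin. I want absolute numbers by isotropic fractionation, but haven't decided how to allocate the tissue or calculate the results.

**Best answer:** Finding those borders means turning one specimen into a heap of scraps. Losses that are negligible for a single object can become serious when they recur with every scrap.

That is probably why areas dissected this way total 25-30% less than intact cortex, although nothing looks lost. Simply multiplying concentration by volume would understate your numbers.

Allocate one hemisphere per mouse to sectioning, and count the opposite cortex whole, keeping outer boundaries and white matter equivalent. Pool the sectioned pieces by area, homogenize each pool in a known volume, say 500 μl with DAPI, and sample from the homogenizer. Work out F = intact total / summed areas for each mouse, and multiply its counts by F before averaging. If an intact side is unavailable, use about 1.4, allow at least 1.25-1.6, and declare the factor as borrowed.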